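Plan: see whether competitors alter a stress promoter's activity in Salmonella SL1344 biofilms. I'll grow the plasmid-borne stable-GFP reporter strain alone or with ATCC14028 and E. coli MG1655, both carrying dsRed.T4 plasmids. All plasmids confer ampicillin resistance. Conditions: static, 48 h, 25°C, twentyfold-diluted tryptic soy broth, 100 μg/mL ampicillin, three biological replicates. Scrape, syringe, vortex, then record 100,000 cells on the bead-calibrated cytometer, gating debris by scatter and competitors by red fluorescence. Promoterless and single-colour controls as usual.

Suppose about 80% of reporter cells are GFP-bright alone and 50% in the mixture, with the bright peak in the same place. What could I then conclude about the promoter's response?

I notice that reporter cells are identified only by not being red. Any competitor that loses its colour therefore becomes a reporter cell with an apparently silent promoter. That would lower the bright fraction without moving the bright peak, just as a real change in switching would.

How much contamination would it take? Going from 80% to 50% requires 37.5% of the non-red gate to be extra dark events. If reporters make up a third of the biofilm, about 30% of competitors must escape the red gate. If they make up a tenth, about 7% suffices.

I find that plausible here. All three strains make β-lactamase, so ampicillin will probably be gone long before 48 hours, allowing plasmid-free cells to grow. Starved or damaged biofilm cells can also be weakly red while passing the scatter gate. Single-colour controls grown as matched biofilms would reveal baseline losses, but not those caused by competition, and the promoterless control is dark either way.

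Competition could likewise add dead or plasmid-free reporter cells to the dark fraction, although stable GFP makes me less worried about cells that were already bright.

I could conclude only that fewer non-red events are GFP-bright, which does not yet show that competitors reduce promoter activity. I would run a constitutive-GFP version of SL1344 alone and in the same mixture, where a similar proportional fall would expose the artefact. Better still, I would add a constitutive third colour to the reporter plasmid and use a compatible viability stain. If the drop persisted among live, positively identified reporters, it would show that a smaller fraction had activated the promoter during growth.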